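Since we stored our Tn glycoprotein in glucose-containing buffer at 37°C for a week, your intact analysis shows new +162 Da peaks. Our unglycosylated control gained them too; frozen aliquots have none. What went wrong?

Your protein has almost certainly been glycated. Glucose reacts nonenzymatically with lysines and the N-terminus in warm storage, adding 162 Da each time. Galactose added to Tn would give the same shift, but would not explain your unglycosylated control.

1. Go back to the frozen aliquots, because dialysis won't reliably remove established adducts.
2. Thaw them on ice, exchange into glucose-free buffer, and store single-use portions at -80°C.
3. If you need a stabilizer, use about 5% trehalose, which is nonreducing. If an assay requires glucose, add it just before use.

Further testing is only worthwhile if you must use the incubated batch. In that case, we can locate the adducts by peptide mapping, and you should compare its activity with a frozen aliquot.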